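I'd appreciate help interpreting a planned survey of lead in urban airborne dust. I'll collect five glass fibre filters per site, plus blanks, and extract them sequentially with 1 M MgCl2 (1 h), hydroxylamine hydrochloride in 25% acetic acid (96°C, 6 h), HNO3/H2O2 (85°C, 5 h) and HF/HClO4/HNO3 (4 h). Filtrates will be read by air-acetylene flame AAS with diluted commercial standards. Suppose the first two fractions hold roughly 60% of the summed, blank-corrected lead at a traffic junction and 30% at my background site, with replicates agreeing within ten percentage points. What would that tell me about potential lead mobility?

Your first two steps release exchangeable, carbonate-bound and iron/manganese oxide-bound lead, leaving the more resistant forms. Losses or incomplete extraction could shift lead between fractions, but erasing 60% versus 30% would require roughly a 3.5-fold difference between sites in the relative recovery of early and late fractions. That is implausible with identical processing, blank correction and a final HF digestion, and the gap is well beyond your replicate scatter.

Lead at the junction is therefore potentially more mobile, with about twice the proportion releasable by salt exchange, acidification or reducing conditions. The MgCl2 fraction represents the most readily released part.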